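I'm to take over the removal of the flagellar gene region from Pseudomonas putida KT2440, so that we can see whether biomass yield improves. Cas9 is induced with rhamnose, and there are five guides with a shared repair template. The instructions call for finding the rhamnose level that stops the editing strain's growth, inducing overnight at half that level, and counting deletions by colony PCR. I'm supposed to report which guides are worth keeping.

Every guide here gets judged at a single dose below the growth limit. That can undersell a guide. In Myxococcus xanthus, some that give nothing under long, gentle copper induction reach about 1–2% deletions after a short, heavy dose. It's a narrow precedent from one cluster, and I can't assume it extends to Pseudomonas or rhamnose.

So for any blank guide, I'll split a rhamnose-free preculture into three flasks. One gets nothing, one gets the overnight treatment, and one gets about five times the growth-stopping concentration for one doubling. Fivefold has never been validated as a general rule, so I expect to adjust it.

I'll plate liberally without rhamnose, count viable cells, and check about 300 colonies per flask by PCR. Then I'll do it again from a fresh preculture, since two or three extra positives could be a fluke. Poor survival will mean trying less time or less rhamnose.

I'll report a guide as worth keeping, with the pulse, if its deletion fraction rises and enough cells live. If it stays blank despite plenty of survivors, it goes.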